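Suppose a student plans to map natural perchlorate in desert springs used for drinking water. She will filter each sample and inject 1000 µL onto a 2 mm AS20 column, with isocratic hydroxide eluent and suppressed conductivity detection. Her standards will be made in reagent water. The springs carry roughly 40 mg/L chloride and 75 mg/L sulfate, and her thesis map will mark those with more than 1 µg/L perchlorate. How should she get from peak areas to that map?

A standard of concentration c gives area S = kc. A spring sample gives rkc, where r is the fraction of the response that survives in its matrix. Ordinary calibration therefore reports rc, and repeating the injection only repeats r.

In untreated drinking water near 1 µg/L, r can be 0.5–0.7 at this volume, so a spring holding 1.3 µg/L could be mapped below her line. Laboratories get differing results, so she must measure r herself.

Adding c to a sample with area U raises its area to F. The increase is about rkc, which gives:

Recovery (%) = 100 × (F − U) / S.

She should run unspiked water, water spiked with 1 µg/L and an equal standard, each in triplicate. At 85–115%, she keeps her method uncorrected. Below that, she first tries a smaller injection, then barium/silver/hydrogen cleanup, rechecking each time. At 500 µL, quantification starts near 1.5 µg/L.

Because r changes with concentration, she should reanalyze borderline springs instead of dividing by it. She should draw her map's boundary at a calibrated level where recovery passes, raising it if necessary.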